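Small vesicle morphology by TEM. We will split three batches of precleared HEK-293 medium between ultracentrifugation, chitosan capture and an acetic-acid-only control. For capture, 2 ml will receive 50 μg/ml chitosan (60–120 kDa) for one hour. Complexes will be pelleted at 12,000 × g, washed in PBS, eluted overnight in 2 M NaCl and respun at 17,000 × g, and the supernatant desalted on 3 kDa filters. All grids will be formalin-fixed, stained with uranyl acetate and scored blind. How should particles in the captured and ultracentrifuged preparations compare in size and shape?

Start with the amounts. You are adding 100 μg of chitosan to 2 ml that holds very roughly a billion vesicles, or around 1 μg of material. Capture capacity is unlikely to run out, so competition for polymer should not select a particular size. The accompanying acetic acid, probably a few millimolar at most, is also well below the medium's tens of millimolar bicarbonate.

That excess does raise the possibility of chitosan particles passing for vesicles, and your acid-only control would not reveal them. However, chitosan is poorly soluble at neutral pH, and 2 M NaCl weakens its electrostatic hold on vesicles without making it appreciably more soluble. Aggregates that pelleted at 12,000 × g should therefore largely pellet again at 17,000 × g. Even 1% carryover could rival the vesicle mass, and a 3 kDa filter would retain it, but free chains and irregular clumps mostly add background. To change your result, it would have to form numerous smooth, rimmed particles of about 100 nm, which is much less likely. Taking unconditioned medium plus chitosan through the procedure would check this cheaply.

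The eluent is also roughly thirteen times as osmotically concentrated as the medium, so vesicles will lose water within seconds. They shrink mainly by folding, however, keeping their membrane area, and should largely recover on desalting to isotonic buffer. Any remaining deformation is likely to be small beside the collapse that staining and drying cause in both preparations.

I would expect similar size and shape in the two preparations: round or cup-shaped, membrane-bounded particles, mostly around 50–150 nm, with broadly overlapping distributions. Ultracentrifugation may give somewhat more clumping, while the captured grids may be sparser, given the 2 ml input, and show a little polymer background. The acid-only control should contain few vesicles.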